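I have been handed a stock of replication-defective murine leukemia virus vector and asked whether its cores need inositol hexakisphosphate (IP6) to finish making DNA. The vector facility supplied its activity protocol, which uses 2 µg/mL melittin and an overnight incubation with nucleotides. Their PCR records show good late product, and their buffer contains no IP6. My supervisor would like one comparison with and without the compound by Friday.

My first thought is that the records already answer the question. If nucleotides get in, packaged IP6 should leak out, so these cores apparently manage without it. But that assumes an envelope open enough for synthesis no longer helps the core.

With HIV-1, that assumption can fail. At 50 nM capsid protein, melittin below about 2.5 µg/mL can permit late DNA without added IP6, possibly through protection by residual membrane. Calculating how far the packaged IP6 is diluted would miss this. The evidence is thin and concerns another virus, so I cannot borrow the cutoff or assume the effect occurs here. I can test for it on one plate.

I will fix the vector input and buffer, then set up melittin at 1, 2.5, 5, 10 and 20 µg/mL, plus the facility's dose. Every dose gets tubes with no IP6 and tubes with 40 µM. I will include controls without melittin and without dNTPs, incubate for 16 hours at 37°C, and measure early and late DNA with primers for this vector.

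For each pair, I will divide supplemented late copies by unsupplemented late copies. If the latter are at the no-dNTP background, I can only state a minimum ratio. I want a dose on a high plateau of that ratio with good supplemented yield. I will pencil in 10 µg/mL until I see the curves.

Any signal without IP6 has to require dNTPs, or I may just be counting plasmid. If more melittin selectively removes it, the facility's dose was probably disrupting too little membrane. If both arms fall together, I should suspect general inhibition. If both stay strong throughout, these cores may really need little added IP6, and I will report that for the range tested.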